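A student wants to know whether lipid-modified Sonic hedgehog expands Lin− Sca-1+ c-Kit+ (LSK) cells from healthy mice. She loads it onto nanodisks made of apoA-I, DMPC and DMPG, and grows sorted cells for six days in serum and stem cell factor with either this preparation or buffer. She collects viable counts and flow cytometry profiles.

The usual calculation, treated divided by buffer, falls short because it merges the protein's effect with the particle's.

**1. Since HDL can suppress progenitors, won't that calculation underestimate the protein's effect?**

It may well overestimate it. Suppression is seen mainly in mutant or fat-fed animals and under LDL stimulation. With normal sorted cells, unloaded disks can increase both total and LSK numbers.

**2. Could a negative signaling assay show that the disks are inert?**

No. They can promote expansion without detectable β-catenin stabilization, and their mechanism is unknown. The evidence is narrow, so she should measure growth directly at several empty-disk doses over six days.

**3. What should she run and calculate?**

She needs buffer, empty and loaded wells, with disks matched for composition, lipid and apoA-I dose, and feeding, and with residual detergent equalized. LSK number equals viable count times the LSK fraction of viable cells. For both counts, empty/buffer measures the carrier and loaded/empty measures the added protein. She should pair these comparisons within independent experiments.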